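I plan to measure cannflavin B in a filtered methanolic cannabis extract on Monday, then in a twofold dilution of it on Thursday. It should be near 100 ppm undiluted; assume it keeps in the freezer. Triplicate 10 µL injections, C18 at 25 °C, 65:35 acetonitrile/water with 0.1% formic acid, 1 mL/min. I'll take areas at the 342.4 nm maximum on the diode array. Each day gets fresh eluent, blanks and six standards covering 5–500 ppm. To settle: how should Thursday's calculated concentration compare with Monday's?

Thursday's calculated concentration should be half of Monday's, so about 50 ppm if Monday gives 100 ppm. Multiplying by two should recover Monday's value within ordinary pipetting and calibration error, roughly a few percent.

Both concentrations lie well inside the 5–500 ppm standards, and peak area is proportional to the amount injected over the detector's linear range. Could a wavelength error of a few nanometres, or a slightly different batch of eluent, shift the comparison? Either would have to affect the sample differently from that day's standards. The absorption band is broad and nearly flat at its maximum, so a small wavelength offset barely changes the area, and it changes the standards by the same fraction. Slightly more or less acetonitrile mainly moves the retention time, and any small effect on response is also shared with the standards. Calibrating each day cancels both.

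I will read each day's mean area against that day's curve and report Thursday's result both as measured and multiplied by two.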